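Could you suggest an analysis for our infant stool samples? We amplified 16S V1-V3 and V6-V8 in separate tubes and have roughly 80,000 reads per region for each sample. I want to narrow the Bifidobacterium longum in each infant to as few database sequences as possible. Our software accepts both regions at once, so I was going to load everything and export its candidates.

Your regions came from separate PCRs, and common V1 primers amplify bifidobacteria poorly. A joint model expects equal contributions, so it may explain surplus V6-V8 reads by adding references predicted to amplify only there. Read errors can lengthen the list too.

Plan three whole-community reconstructions per sample with identical settings: V1-V3, V6-V8 and both together. Match the database to your primers and read length, permitting two mismatches per primer. Drop reads under 0.01% of a region's total, and references that have no reads in a region despite perfect primer matches.

From each output, take every B. longum group, share its frequency evenly among its members, and normalize within the species to get p. Compare exp(−Σ p ln p), the effective candidate count. Report all three values and work from the run with the smallest, which may well be a single region.

That choice is provisional, because a narrow list can be wrong. Test it against the reads from both regions and, ideally, a full-length Sanger sequence from an isolate.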